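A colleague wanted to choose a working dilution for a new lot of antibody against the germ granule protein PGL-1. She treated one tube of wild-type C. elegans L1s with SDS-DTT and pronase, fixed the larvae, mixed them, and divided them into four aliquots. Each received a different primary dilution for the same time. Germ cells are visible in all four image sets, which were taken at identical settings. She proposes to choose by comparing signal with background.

Antibody signal in L1s depends on how far digestion has opened the animals, and strains open at different rates even when no cuticle defect has been reported. Some require 7 minutes of pronase, others 15–30, and the odd one withstands 30. When strains are being compared, each tube must therefore be watched and stopped as fragments and single cells start to rise.

Here, all four aliquots came from one digestion of one strain and were separated after fixation. They share the same permeabilization, and mixing spread any variation among worms across the dilutions. Her comparison is sound as planned.

She should measure mean fluorescence in the germ cells and in adjacent somatic tissue, divide the first by the second for each worm, and summarize those values for each dilution. Saturated images should not be used for this calculation. She can then choose the most dilute antibody that keeps contrast near its best and shows the granules clearly. There is no reason to repeat the digestion or adjust the aliquots separately.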